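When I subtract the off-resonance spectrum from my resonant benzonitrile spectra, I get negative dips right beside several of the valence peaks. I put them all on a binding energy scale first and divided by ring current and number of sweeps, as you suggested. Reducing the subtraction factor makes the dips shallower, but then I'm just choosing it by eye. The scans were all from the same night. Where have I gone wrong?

My best bet is a small energy offset between the spectra. Subtracting slightly displaced peaks leaves a dip on one side, and reducing the factor only hides it. Even within one night, photon energy and gas cell potentials can drift by tens of meV, and the monochromator error can differ between your two energies.

Overlay the spectra around the isolated band whose shape changes least on resonance, ideally a weakly enhanced one. This need not be the first or sharpest band, and aligning on a changed vibrational envelope gives a false shift. Then look at the residual:

- A dip on the same side of each peak means an offset. Interpolate onto a common grid and shift the reference in 5 meV steps until that band's main peak lines up. Use a rare gas line instead if you recorded one.
- Dips on both sides mean the reference is broader. Check that slits and pass energy matched, then convolve the sharper spectrum with a Gaussian to equalise the instrumental widths.
- Dips that differ between bands and survive alignment may be real. Resonant excitation changes the vibrational envelopes, and direct and resonant emission can interfere.
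- A negative copy of the whole peak means the scale is wrong.

The normalisation I suggested was also incomplete. Ring current misses changes in beamline transmission, which can be large at the carbon edge. Divide by photodiode flux corrected for responsivity, sample pressure and total acquisition time per point. If you have no flux record, ask the beamline for a curve taken with the same settings, bearing in mind that a gold mesh may have its own carbon dip.

Fix the factor from that normalisation, then fit only the shift. Failing that, scale to the area of a band that shows little enhancement, and repeat with the factor changed by about 10% to see which features survive.

If dips remain, fit the two spectra separately and compare band areas, which are much less sensitive to alignment and shape. Next time, bracket each resonant scan with short references and add a little argon for calibration.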